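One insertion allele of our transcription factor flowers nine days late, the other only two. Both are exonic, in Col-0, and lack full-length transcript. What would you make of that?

Most likely the weaker allele retains some function, since lacking full-length transcript doesn't make it a null. I'd consider these in order:

1. The two-day allele makes a partly active protein. Map both insertions against the DNA-binding domain, and run RT-qPCR on either side of each.
2. The nine-day line carries another mutation. Backcross it and check that lateness cosegregates with the insertion in about 100 F2s. A rearrangement beside the insertion would cosegregate too. If you sequence to check, use the late plants themselves, since relatives with the same insertion can differ.
3. The nine-day allele makes an interfering fragment. Late heterozygotes would suggest this, although dosage can do the same.

Cross the alleles together and to Col-0, then grow the F1s beside the parents, about twenty each. Count rosette leaves as well as days, because slow germination alone can cost two days. If it remains ambiguous, a CRISPR deletion of the gene will establish the null phenotype.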